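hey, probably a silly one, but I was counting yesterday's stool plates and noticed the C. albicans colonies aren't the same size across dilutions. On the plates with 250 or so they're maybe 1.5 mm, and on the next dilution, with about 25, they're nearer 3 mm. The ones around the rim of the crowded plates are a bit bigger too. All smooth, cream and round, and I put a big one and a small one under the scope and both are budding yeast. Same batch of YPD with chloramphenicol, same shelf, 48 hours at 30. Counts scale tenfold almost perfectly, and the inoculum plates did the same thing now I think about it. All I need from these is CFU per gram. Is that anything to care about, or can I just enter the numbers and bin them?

Enter the numbers and bin them, as that's ordinary crowding. Colonies on a busy plate compete for nutrients and stay smaller, while those on sparse plates or at the rim have more agar to draw on. Each still counts as one CFU, and your tenfold scaling shows that crowding isn't costing you colonies. The inoculum plates doing the same thing tells you it has nothing to do with passage through the gut.

Use the plates with about 250 if the colonies are well separated, since counting error is roughly 6% there, against 20% for 25 colonies. For CFU per gram, divide the count by the mL plated, multiply by the dilution factor and the total homogenate volume in mL, then divide by the stool weight in grams.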